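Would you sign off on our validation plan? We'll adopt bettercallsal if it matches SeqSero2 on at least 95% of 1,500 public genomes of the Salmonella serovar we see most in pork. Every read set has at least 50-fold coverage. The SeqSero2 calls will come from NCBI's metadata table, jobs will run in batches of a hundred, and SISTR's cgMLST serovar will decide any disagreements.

People usually ask first about thin coverage, but 50-fold is ample. What I'd question is that half of your comparison is copied from a run made elsewhere, with disputes referred to a method that judges by kinship. Anything peculiar to the copied run counts against the candidate, and a referee that can't separate close relatives may uphold the charge.

In your plan, genomes of a neighbouring serovar could enter under NCBI's name. Then bettercallsal would call them differently, cgMLST would side with NCBI, and you could reject a good tool on an apparent vote of two to one.

NCBI's SeqSero2 result is no substitute for your own. The two can differ for about 5% of genomes, mostly toward one serovar with another phase 1 flagellin, and that alone would use up your whole allowance. We don't know the cause, or how widely that rate applies, so measure yours.

Add a local SeqSero2 run on all 1,500, and record SISTR's antigen, cgMLST and overall calls separately. Calculate agreement for every pair of sources. Set aside probable mixtures, flagged by multiple bettercallsal serovars together with SISTR warnings. Then replace your tie-breaker with a tree of fliC, fljB or rfb, as appropriate, including confirmed references, and with separate clusterings of allele profiles and gene content. Relabel groups where these and the local calls agree, whatever the cgMLST name says. Apply your 95% threshold to concordance with the reviewed labels, both including and omitting unresolved groups.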